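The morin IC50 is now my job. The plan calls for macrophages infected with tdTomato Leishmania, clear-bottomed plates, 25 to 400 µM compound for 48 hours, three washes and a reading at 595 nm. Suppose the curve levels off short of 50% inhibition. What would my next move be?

I'd be assuming that all the remaining light belongs to my target. But anything else glowing in that window puts a floor under the reading. It's like mapping resilin, the elastic protein in insect springs, by its blue fluorescence: neighbouring cuticle is blue too and gets included.

My equivalent of cuticle is probably morin lodged in macrophages. I could mistake it for a tolerant parasite population and undersell the compound.

Flavonol aglycones can swamp this red readout, morin starting somewhere near 75 µM, and a fourth wash or another blank may achieve nothing. So I'll set up chamber slides, stain with Diff-Quik, tally amastigotes in 200–500 macrophages per culture and fit the IC50 from those. Plate values stay in only where dosed, washed, uninfected cells match vehicle.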